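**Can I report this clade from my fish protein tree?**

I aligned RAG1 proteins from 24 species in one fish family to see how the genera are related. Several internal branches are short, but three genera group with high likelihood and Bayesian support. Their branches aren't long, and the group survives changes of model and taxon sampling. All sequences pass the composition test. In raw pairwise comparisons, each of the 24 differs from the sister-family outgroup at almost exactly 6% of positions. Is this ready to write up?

Yes, you can report it in the usual way.

A well-supported group on a short stem can mislead when lineages evolve at unequal rates. The faster ones get drawn together, and the slowest are left looking related because they have kept ancestral residues. When that is plausible, you need to rank divergence through successive removals and see whether the group is just the slow end of the ranking.

Your pairwise comparisons already address this without relying on the tree. Every species is essentially equally far from the outgroup, and at 6% divergence, saturation is unlikely to be hiding a meaningful rate difference. You have no faster set to pull away and no slower set to leave behind.

You have also done the standard composition, model and sampling checks. Show the rooted tree with branch lengths and both support values, describe those checks, and state that RAG1 supports a clade of these three genera. As always, one gene's history can differ from the species' history, so compare other loci before revising the taxonomy.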